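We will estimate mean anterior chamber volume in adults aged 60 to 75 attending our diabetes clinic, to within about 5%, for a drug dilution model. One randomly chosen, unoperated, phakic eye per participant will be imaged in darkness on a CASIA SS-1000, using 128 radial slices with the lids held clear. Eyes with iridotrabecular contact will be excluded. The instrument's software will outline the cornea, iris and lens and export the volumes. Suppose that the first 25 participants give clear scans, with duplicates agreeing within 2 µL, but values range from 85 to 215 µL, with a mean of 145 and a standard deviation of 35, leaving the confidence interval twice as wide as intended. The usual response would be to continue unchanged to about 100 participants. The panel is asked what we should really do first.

Before we recruit another 75 people, let's ask whether this spread belongs to the eyes or to the way we measured them. Duplicates agree within 2 µL against a standard deviation of 35, so repeat scanning would gain us almost nothing. Software can repeat the same wrong outline, of course, but the scans are clear, 128 slices sample the chamber densely, and 85 to 215 µL is a plausible range at this age. Differences in eye size and lens thickness readily produce it.

Could our preparation be adding variation? Holding the lids can press on the globe, but variable pressure should spoil the agreement between duplicates, and it hasn't. Darkness widens the pupil and reshapes the iris, and people with diabetes vary in how well they dilate. However, the iris largely redistributes its tissue as it moves, so we would expect volume changes far smaller than this range, and everyone has the same lighting. Diabetes can also thicken the lens and make the chamber shallower, but that is real variation in the very population we want to describe.

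Next we consider whether we have mixed distinct groups. Lens implants would deepen the chamber considerably, but all our eyes are phakic and unoperated. One random eye per person keeps the observations independent. Excluding iridotrabecular contact tends to remove small chambers, so it should narrow the spread, and it simply defines the eyes to which our mean applies. None of this gives us a reason to suspect the method.

That leaves sample size. Our standard error is 35 divided by 5, or 7 µL, giving a 95% interval of about 14 µL either side, or 10% of the mean. With 100 participants and a similar spread, the standard error becomes 3.5 µL and the interval about 7 µL either side, just under 5%. The standard deviation may shift somewhat as we go, but our target is approximate too.

We can be quite confident that this is ordinary variation between people, and there is nothing we need to do first. We continue unchanged to about 100 participants.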